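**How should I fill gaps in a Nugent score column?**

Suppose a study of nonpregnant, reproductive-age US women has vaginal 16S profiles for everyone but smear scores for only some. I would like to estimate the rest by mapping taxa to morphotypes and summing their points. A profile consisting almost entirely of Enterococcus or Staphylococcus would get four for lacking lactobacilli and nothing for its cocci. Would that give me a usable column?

**Best answer:** It would overestimate many of those scores, since both communities often receive 0–3 on actual slides. If the reason is that microscopy counts cells while sequencing measures shares, even a small Lactobacillus fraction could be enough to lower a score. You can handle the mismatch without settling that.

First, flag profiles with little Lactobacillus, Gardnerella or BVAB1, which make up type IV-C. Outside it, the familiar relationship largely holds. Split the flagged samples into subtypes, for instance with VALENCIA, so that Enterococcus (C2) and Staphylococcus (C4) stay separate.

Next, take one paired sample per woman, with the slide scored blind, and calculate each subtype's proportions in 0–3, 4–6 and 7–10. Try drawing missing categories with those probabilities, and see whether fresh blind readings bear them out before you depend on them. Don't reverse the inference either, because a low score does not establish Lactobacillus dominance.

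If C2 or C4 has only a handful of pairs, get its remaining smears read, and leave the cell empty wherever no slide exists.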